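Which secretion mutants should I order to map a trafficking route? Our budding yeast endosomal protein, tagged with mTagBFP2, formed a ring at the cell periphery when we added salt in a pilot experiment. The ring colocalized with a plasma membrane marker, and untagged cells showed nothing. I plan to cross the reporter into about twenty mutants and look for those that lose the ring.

Confirm the movement before ordering anything. Many mTagBFP2 fusions in yeast produce spurious surface rings that come and go between experiments, so a mutant could lose its ring by coincidence. Such rings pass both of your controls.

Make an otherwise identical GFP fusion. Image the two reporters together, with and without salt, on at least three days, scoring the fraction of ringed cells each day. Start the crosses only if salt reproducibly induces GFP rings too. If only mTagBFP2 gives rings, you probably have a tag artifact and no route to map.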